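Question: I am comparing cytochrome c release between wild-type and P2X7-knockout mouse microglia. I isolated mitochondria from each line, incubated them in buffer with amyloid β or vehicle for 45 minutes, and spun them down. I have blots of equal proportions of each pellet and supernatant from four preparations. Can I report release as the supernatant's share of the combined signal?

Best answer: Yes. That kind of ratio can mislead when intact microglia are treated for hours, because they appear to export released cytochrome c in microvesicles, with loading that depends on P2X7. You treated isolated mitochondria, so there were no cells to shed vesicles, and your two fractions cover the whole reaction. Calculate 100 × supernatant/(supernatant + pellet) for each tube and subtract the matching vehicle value. Then report the difference between genotypes in percentage points, with a confidence interval across your four preparations.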